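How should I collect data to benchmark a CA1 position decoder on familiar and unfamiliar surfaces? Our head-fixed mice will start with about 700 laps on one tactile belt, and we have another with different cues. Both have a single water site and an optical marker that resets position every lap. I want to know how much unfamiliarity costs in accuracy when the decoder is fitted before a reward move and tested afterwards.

Best answer: Accumulating encoder drift is the usual fear, but your marker takes care of that.

Think instead about the fact that your unfamiliar condition necessarily arrives later. In any system that learns, coming second can have consequences that outlast being new.

CA1 fields on a second belt can mostly follow the reward, even after equal training. Your decoder would then tend to misplace the mouse by the distance that the reward moved, and you'd blame unfamiliarity for an error that practice might not remove. Some labs see much less of this, for unknown reasons, so find out on your rig.

Counterbalance the belts and collect three datasets: the first belt before the mouse meets the other, the second on first exposure, and the second after 700 laps. Each time, fit on about 100 laps, move the reward half a belt, and test on 100 more. Retest some mice on the first belt alone to track time and repeated moves. Attribute the loss to unfamiliarity only insofar as accuracy recovers with matched experience.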